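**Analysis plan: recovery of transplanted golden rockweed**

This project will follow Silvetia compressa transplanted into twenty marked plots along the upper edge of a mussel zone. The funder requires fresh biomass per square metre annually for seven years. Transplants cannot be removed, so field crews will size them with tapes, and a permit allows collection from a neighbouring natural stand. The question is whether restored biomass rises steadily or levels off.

**Choice of measurement.** We will measure girth at the base from the first survey onward. Girth at the widest part of the bundle will probably fit cleaned specimens better, but calibration cannot show what happens after mussels settle among the branches. Their shells widen the bundle, and squaring the girth roughly doubles the percentage error. Variable settlement could then imitate recovery or decline. Tearing the byssus threads apart would break off the tissue we are trying to restore.

**Field procedure.** An individual comprises all shoots sharing a holdfast. Above 10 cm in length, it will be measured from holdfast to farthest tip (L) and around all shoots 2–3 cm above the holdfast (c). Crews will standardise tape position and tension, score fouling and leave bound branches undisturbed. Individuals of 2–10 cm will have only L recorded, and smaller recruits will be tallied.

**Calibration.** Roughly 200 individuals from the natural stand will undergo the same procedure before being collected, cleaned and weighed (B). The model ln(B) = a + b ln(L × c) will be compared with versions using L × c² and L alone. Small individuals will have a separate ln(L) model. Collection sites will be pooled only after testing their slopes.

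**Estimation.** Individual mass will be exp(predicted ln(B) + s²/2), where s² is residual variance. Masses will be summed, divided by plot area and modelled against year, allowing for repeated visits. Given the looser fit, conclusions will rest on plot totals.

**Validation and limits.** This approach is borrowed from Ascophyllum, where the fouling and damage problems rest on unquantified field observations. Its suitability for Silvetia needs checking. The calibration will show whether basal girth adds information and whether the size cutoffs are sensible. We will also repeat a subset of measurements each year and compare tape estimates with harvested quadrats in the natural stand.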